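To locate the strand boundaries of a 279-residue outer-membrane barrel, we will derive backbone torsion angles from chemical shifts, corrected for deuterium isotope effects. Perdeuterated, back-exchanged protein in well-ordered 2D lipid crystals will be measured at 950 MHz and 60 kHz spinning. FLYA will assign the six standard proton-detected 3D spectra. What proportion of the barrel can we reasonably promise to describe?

The predictable objection is that deuteration biases the torsion angles, but you already correct for it. More consequential is that a large set of observations must be put in order using a single kind of cross-reference. Where cross-references point to several entries at once, the reconstruction tends to survive only as scattered fragments.

Amide peaks are your cross-references between spectra. At 279 residues, their overlap probably makes carbon groupings uncertain, and recurring carbon shifts compound the difficulty. Even with superb resolution, you may obtain confident assignments for only about a quarter of the chain. Most boundaries would be missed, and the end of an assigned fragment might be mistaken for the end of a strand.

I recommend writing one further pair into the proposal now. Use 4D (H)COCANH and (H)(CO)CACONH if pilot measurements show adequate sensitivity, or else the 3D nitrogen-linking experiments (H)N(CA)(CO)NH and (H)N(CO)(CA)NH. Either may bring automated coverage to roughly half, with little benefit from spectra beyond that. Present this as a target, since it rests on scant evidence and reflects the algorithm's confidence rather than proven accuracy. Retain shifts that agree in at least 80% of runs, check every stretch against the spectra, and extend it manually into the adjoining turn before reporting a boundary.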